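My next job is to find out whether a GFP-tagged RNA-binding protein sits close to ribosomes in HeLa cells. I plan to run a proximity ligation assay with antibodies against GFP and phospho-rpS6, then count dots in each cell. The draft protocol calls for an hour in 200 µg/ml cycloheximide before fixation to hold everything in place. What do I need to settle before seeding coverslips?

That hour could erase my signal. It sharply reduces the phospho-rpS6 signal of one tagged RNA-binding protein in HeLa cells, and emetine lowers it too, whereas 100 µg/ml cycloheximide for 15 minutes preserves it. My protein may differ, so I need drug-free coverslips, plus GFP alone for background. Fewer dots wouldn't prove release unless I also measured both antibody targets and saw the protein leave ribosomes on a sucrose gradient. If I need stabilization, I'll use the 15-minute treatment, keeping it only if dots per cell match the drug-free count.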